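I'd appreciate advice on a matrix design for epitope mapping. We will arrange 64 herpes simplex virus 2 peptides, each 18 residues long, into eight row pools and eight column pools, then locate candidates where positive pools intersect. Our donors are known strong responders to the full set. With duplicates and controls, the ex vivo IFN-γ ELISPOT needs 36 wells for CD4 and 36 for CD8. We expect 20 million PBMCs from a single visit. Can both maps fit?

Both will fit if you assay the cells on the beads as well as those left behind. At 500,000 starting PBMCs per well, separate CD4 and CD8 depletions would require 36 million cells. One anti-CD8 separation requires 18 million. For known responses to this virus's peptide pools, CD8 cells attached to M-450 Dynabeads perform about as well as CD4-depleted PBMCs.

1. Record the starting PBMC count and estimate the number of CD8 cells. Wash about five M-450 anti-CD8 beads per CD8 cell and mix them with the sample for 20 minutes at 4°C. Anti-CD4 beads are no substitute, because CD4 cells selected that way yield markedly fewer spots.
2. With the tube on the magnet, draw off the suspension for the CD4 matrix. You can stain a little for flow cytometry to verify that more than 95% of CD8 cells are gone.
3. Give the bead fraction two washes and use it directly for the CD8 matrix.
4. For 20 million starting cells, make each fraction up to 4 ml. Load 100 µl per well.
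5. Prepare the pools at two strengths. Every peptide should end up at 3.3 µg/ml in the CD8 matrix and 0.33 µg/ml in the CD4 matrix, with DMSO controls matched to each.
6. Develop after 24 hours and score spots per 500,000 starting PBMCs.

Take most care over step 5. At the lower strength a CD8 response can disappear, taking your intersection with it. The higher strength reduces CD4 counts, though the reason is unclear.

Don't spend cells on extra antigen presenters, as adding them leaves CD8 counts unchanged. They are probably not limiting at this dose, and a few may travel with the beads anyway.

Equivalence remains unsettled for barely detectable responses, so if you later pursue those, compare bound and CD4-depleted cells in two or three responders, including a weak one. For your strong responders, run both matrices from the one separation.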